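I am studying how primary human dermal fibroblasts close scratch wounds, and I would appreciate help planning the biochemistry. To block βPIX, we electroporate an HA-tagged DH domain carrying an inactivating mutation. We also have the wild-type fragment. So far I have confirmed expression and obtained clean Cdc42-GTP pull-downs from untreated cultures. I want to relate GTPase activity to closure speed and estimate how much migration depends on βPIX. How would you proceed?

First establish which way your construct pushes signaling. Active non-muscle myosin II keeps Dbl-family exchange factors (GEFs) suppressed through their DH domains. An excess of dead domain can raise Cdc42-GTP, apparently by crowding endogenous GEFs off myosin, so your intended blocker could be a stimulus. Support comes mainly from neuron-like cells, and results elsewhere conflict, so verify it in your fibroblasts.

1. Write down everything the fragment binds. Competition for a substrate or activator predicts a fall in activity, while competition for an inhibitor such as myosin predicts a rise.

2. Run tag-only, wild-type and dead constructs together, with the fragments equally expressed. This comparison matters most. Calculate activation as (pulled-down/total GTPase in the sample) divided by (pulled-down/total GTPase in the tag-only control). Comparable increases point to a noncatalytic effect that a mutant baseline would hide.

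3. Recover endogenous βPIX with an antibody directed outside its DH domain, and blot for myosin IIB. Displacement should reduce myosin per unit of βPIX.

4. Release GEFs by another route, starting with 50 µM blebbistatin for 30–60 minutes. See whether binding falls and activity rises, and expect only partial dissociation.

5. Assay Rac1 alongside Cdc42, since Rac1 may be the one that responds in fibroblasts.

6. Standardize serum, growth factors and time to lysis. Growth factor stimulation can transiently loosen the complex within minutes.

7. Examine the order of events. Active Cdc42 can itself dissociate the complex, apparently through PAK1 and myosin heavy chain phosphorylation. Test whether displacement survives dominant negative PAK1 and whether depleting endogenous GEFs weakens activation. You may need several knockdowns, and these checks will not exclude every alternative.

Interpret closure speeds only after this. Release may be negligible if myosin holds little GEF, and a full-length dead βPIX could still be dominant negative through its other domains.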